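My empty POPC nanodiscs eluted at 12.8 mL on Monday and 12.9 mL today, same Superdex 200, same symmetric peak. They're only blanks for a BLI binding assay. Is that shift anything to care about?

No, a 0.1 mL shift is within normal run-to-run variation on a 24 mL Superdex 200. Small differences in injection volume, loop loading or temperature can account for it. With the same symmetric peak and no new shoulder or void material, the discs are fine to use.

Pool the center fractions as usual and keep them at 4 °C. For the BLI, match their scaffold, lipid and buffer to your protein discs, and load a comparable amount on the reference sensors. Leave out Tween, which is in many standard kinetics buffers and can disrupt discs. About 0.1% BSA is a good blocker instead.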